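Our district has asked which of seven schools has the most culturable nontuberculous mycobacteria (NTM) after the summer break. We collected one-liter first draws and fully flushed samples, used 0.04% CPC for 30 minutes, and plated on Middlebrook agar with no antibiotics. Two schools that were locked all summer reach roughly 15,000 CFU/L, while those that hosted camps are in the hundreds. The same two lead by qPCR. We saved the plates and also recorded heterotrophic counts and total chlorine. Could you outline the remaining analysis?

The customary approach is to count all colonies as NTM and sort the schools, but that assumes CPC was equally selective everywhere. It only reduces competing bacteria. After a summer of stagnation, survivors may account for over 90% of colonies, while plates from well-used taps may be 75% NTM or better. Your qPCR cannot settle this, because closure can increase NTM and competitors simultaneously.

1. Put heterotrophic counts and chlorine beside every result. Expect trouble around several thousand heterotrophic CFU/mL and better performance below a couple of hundred. These are loose guides, and closure alone does not always spoil the assay.
2. Choose at least 10% of each sample's colonies at random, including those from the camp schools. Go further where NTM are uncommon. Zero in n picks allows a share of about 3/n, so zero in 30 at your top sites still allows around 1,500 CFU/L.
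3. Identify the picks by MALDI-TOF, using bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Your ranking depends chiefly on this work.
4. Keep four tallies: NTM, other organisms, unidentified isolates and picks that failed to regrow. Examine unidentified ones by acid-fast stain or sequencing before assigning them.
5. Compute adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed). Each bottle needs its own fraction, even two bottles from one tap.
6. Resample doubtful taps before and after flushing. Plate several volumes, aiming for 1–300 colonies, and add an antibiotic-containing selective medium whose recovery you check.
7. Rank the schools again, presenting both counts, the number analyzed and qPCR.

If the locked schools drop down the list but remain high by qPCR, tell the district their cultures were compromised and NTM may still be plentiful. Masking and CPC losses lower culture counts, while dead cells contribute to qPCR. Any interim report should say that high-background colonies may be mostly other organisms.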